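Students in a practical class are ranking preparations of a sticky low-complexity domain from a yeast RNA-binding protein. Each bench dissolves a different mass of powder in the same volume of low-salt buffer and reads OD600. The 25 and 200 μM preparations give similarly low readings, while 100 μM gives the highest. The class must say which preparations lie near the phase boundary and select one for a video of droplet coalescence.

These readings arise because droplets scatter light away from the detector, by an amount that depends on their size and number. Sparse droplets and abundant, very small ones can therefore read alike.

**1. Are both faint samples near the boundary?**

That does not follow. The 25 μM sample may be, but at 200 μM a sticky domain may have stopped growing as minute droplets far above saturation.

**2. How can the class test this?**

They should halve the 200 μM concentration with identical buffer and observe for several minutes. A sample near the boundary should clear, whereas a stalled one may turn cloudier as its droplets enlarge. Evidence across proteins is thin, so this check is needed.

**3. Which preparation should they film?**

OD600 cannot decide, because the cloudiest droplets may only stick. Starting at the lowest concentration that forms droplets, they should make successive doublings, equalize final pH to offset acid in the powder, and image at one fixed age. They should film where droplets are large and contacts merge most reliably, probably at a modest concentration.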